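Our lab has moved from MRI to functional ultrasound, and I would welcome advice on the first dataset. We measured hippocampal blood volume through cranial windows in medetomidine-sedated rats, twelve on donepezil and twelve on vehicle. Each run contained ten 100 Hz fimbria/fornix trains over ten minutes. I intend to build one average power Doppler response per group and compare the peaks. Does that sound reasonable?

Your 100 Hz fimbria/fornix trains can trigger afterdischarges, whichever instrument is watching. With BOLD, about half of sessions show a prolonged first hippocampal response and larger late ones, so your averages could blend two states.

Code the files, then classify each run by whether its first hippocampal response subsides promptly or persists. If both patterns appear, compare treatments within each, using every rat's mean over trains five to ten. Include class counts and the pooled comparison, as donepezil could change afterdischarge likelihood. This marker comes from limited BOLD evidence, so validate it with an electrode.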